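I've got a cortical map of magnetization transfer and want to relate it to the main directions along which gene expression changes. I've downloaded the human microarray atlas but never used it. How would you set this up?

I'd use the Python package abagen to turn the Allen download into a region by gene matrix, run PCA on it, and compare the first three components with your map. Start with a parcellation of 100 to 200 regions per hemisphere, and average your magnetization transfer (MT) values within the same regions.

Use left cortex, since only two of the six donors have right hemisphere samples. The defaults for probe filtering, corrected coordinates and donor normalization are sensible. Drop regions sampled in fewer than three donors, and keep roughly the top half of genes by differential stability, meaning consistency across donors. The first component should run from sensorimotor to association cortex, and you can check yours against the one in neuromaps.

Correlate each component with MT, using 10,000 spin permutations and correcting for three tests, because ordinary p-values are far too optimistic for smooth maps. Report their joint R² too. Expect some relationship with the first component, since it tracks myelin-sensitive contrasts, and check that it survives adjustment for cortical thickness, which affects partial volume.

If by directions you mean physical axes through the brain, use partial least squares (PLS) with sample coordinates (|x|, y, z) as the response. For this, fit samples from the whole brain, normalized together within each donor, and only then average the cortical scores by region. Contrasts between structures help define axes that continue through the more uniform cortex. The gain for MT is uncertain, so compare with a cortex-only fit. PLS against MT itself is better for finding associated genes, but must be refitted within every permutation.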